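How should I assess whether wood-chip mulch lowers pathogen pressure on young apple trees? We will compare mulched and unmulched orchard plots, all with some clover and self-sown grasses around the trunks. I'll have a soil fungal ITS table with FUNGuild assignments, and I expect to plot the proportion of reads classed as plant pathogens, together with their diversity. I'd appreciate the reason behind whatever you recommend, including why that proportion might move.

Your proportion is made by matching sequence variants to names, assigning those names a lifestyle, and adding up the reads labelled as plant pathogens. Nothing in that process asks whether a fungus attacks apple. A single abundant clover pathogen could therefore move the whole figure.

Start by listing the guild's most abundant variants. Find which genera respond to mulch, for example with negative binomial models and false discovery rate correction.

Next comes the main check. Take out the dominant responding taxon, recompute the proportion and diversity, and fit the same models again. Present both versions and compare effect sizes alongside P values. Losing significance alone does not mean that the effect has gone.

Then verify the leading identifications and read their host records. Sort plausible apple pathogens, generalists included, from specialists on other plants. Never discard a taxon just for being abundant.

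Record the ground vegetation in every plot, mosses included. Sampling treeless ground won't settle a host, because shade, moisture and other plants can differ there. For a doubtful host, the first thing to try is inspecting apple tissues and neighbouring plants separately for infection, since finding DNA does not establish disease.

As for the reason, it is certain that one member can drive a sum. It does so in clipped pots of sweet vernal grass in one soil, through a variant assigned to a genus described as moss-specific. However, that variant could live on moss, live on the grass or be mislabelled, and nobody knows why clipping lowers its share. Whether orchards show the pattern isn't established, and your totals alone won't reveal why they move.

If the mulch effect holds among plausible apple pathogens, test mechanisms involving the trees. If it fades without one taxon, report mainly that taxon's response, which remains relevant if it is a known apple pathogen. If its host is unclear or reportedly another plant, check for infection before concluding anything about pressure on your trees.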